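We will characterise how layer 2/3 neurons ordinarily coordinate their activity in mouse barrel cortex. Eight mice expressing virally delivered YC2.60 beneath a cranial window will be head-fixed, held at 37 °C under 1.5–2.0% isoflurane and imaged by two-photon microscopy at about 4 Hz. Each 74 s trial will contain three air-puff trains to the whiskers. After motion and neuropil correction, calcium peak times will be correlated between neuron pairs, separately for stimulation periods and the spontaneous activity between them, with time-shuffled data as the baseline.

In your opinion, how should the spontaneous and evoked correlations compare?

Isoflurane at 1.5–2.0% typically puts mouse cortex into burst suppression, in which near silence alternates with bursts that recruit much of the network. At 4 Hz, cells joining a burst will peak within the same few frames, whatever their usual relationships.

I would therefore expect spontaneous correlations well above the shuffled baseline, with evoked correlations probably similar. Puffs in this state often trigger the same widespread bursts or fail during suppression, so stimulation may add little, and the sign of any small difference is hard to predict.

That comparison would not describe ordinary coordination. Awake layer 2/3 activity is generally sparse and more weakly correlated. Although both periods share the anaesthetic, its effect does not cancel, because bursting can dominate both and hide the difference of interest. Shuffling removes burst alignment and so makes it look significant, while neuropil correction leaves real somatic synchrony intact.

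The main recordings should be made in awake, habituated mice with whisking and arousal monitored. Otherwise, add EEG and present the findings as coordination under deep isoflurane.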